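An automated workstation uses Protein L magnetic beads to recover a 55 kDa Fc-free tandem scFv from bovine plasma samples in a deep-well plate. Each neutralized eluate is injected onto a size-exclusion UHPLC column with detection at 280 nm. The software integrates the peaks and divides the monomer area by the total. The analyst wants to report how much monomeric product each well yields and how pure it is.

Begin with a mass balance: eluted mass equals input mass times the fraction recovered. Plasma contains so much IgG that even slight retention on nominally nonbinding beads can rival the product. Albumin complexes and kappa chains can accompany it.

The detector adds together everything eluting at once. Because the roughly 50 kDa kappa species coelutes with monomer, the following holds:

Monomer peak area = product area + kappa area + other overlapping area.

Integration cannot separate these terms, so other properties must do so.

IgG has an Fc and the product does not. Therefore, incubate eluates with Protein G beads in PBS, pH 7.2, and inject the supernatant. With ELISA concentration C and volume V, IgG removal is 1 − (C after × V after) / (C before × V before). Verify product recovery, which may vary between constructs.

Disulfide-linked kappa dimers have two chains and the product has one. Therefore, collect fractions and compare about 500 ng on silver-stained gels resolving 50 from 55 kDa. Reduction should halve only the contaminant's size. Detect albumin immunologically, and assign peak area to product only where these checks support it.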